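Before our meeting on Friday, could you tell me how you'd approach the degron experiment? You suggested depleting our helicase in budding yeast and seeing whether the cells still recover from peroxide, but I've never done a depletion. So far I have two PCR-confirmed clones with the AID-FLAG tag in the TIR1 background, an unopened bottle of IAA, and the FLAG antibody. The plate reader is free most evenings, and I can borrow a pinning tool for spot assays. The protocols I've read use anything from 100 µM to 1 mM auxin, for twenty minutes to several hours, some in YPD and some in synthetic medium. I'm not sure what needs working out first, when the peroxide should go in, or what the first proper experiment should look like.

I'd first establish how fast the helicase disappears, since that sets when the peroxide goes in. Make 500 mM IAA in DMSO and freeze it in dark aliquots. Grow both clones to an OD600 of 0.3 in synthetic complete medium, whose acidity helps uptake. Add 500 µM IAA and blot for FLAG at 0, 15, 30, 60 and 120 minutes, including the untagged parent. Take the earliest time with about 90% loss. If depletion is poor, try 1 mM and check whether your TIR1 needs inducing.

Meanwhile, give the parent 0.5 to 4 mM fresh peroxide for 30 minutes and find a dose leaving 50 to 70% survival. Keep cell density constant, because it strongly affects killing.

For the experiment proper, use both clones and the TIR1 parent, each given solvent, IAA, peroxide, or both. Deplete, add peroxide for 30 minutes, wash, and follow recovery overnight in the plate reader, keeping IAA on the depleted cultures. Repeat on three days, looking for a delay beyond what the single treatments predict.

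Also spot tenfold dilutions on plain YPD to distinguish death from slow regrowth. If the helicase is essential, make this your main readout, after two hours of recovery in IAA.

For Friday, the depletion blot alone would be plenty.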